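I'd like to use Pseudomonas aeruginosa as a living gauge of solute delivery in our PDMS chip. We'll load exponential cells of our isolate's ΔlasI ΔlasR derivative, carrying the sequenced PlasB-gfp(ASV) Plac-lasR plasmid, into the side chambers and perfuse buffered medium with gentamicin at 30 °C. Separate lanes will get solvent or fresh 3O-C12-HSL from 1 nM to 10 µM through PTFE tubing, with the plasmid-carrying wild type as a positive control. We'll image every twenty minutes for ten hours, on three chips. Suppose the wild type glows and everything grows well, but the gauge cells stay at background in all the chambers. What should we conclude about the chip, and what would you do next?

That result would say very little about the chip, because nothing in the design shows that the gauge can respond. The wild type makes its own signal and has its own chromosomal LasR. Its glow shows that the reporter, oxygen supply and imaging are adequate, but it tests neither delivery nor the plasmid's lasR cassette.

It is tempting to blame the PDMS, which can absorb a molecule as greasy as 3O-C12-HSL. That could well erase your lowest doses. However, 10 µM is probably a hundredfold or more above what a working gauge needs, and you replenish it for ten hours. Absorption, efflux and enzymatic breakdown should shift or delay the response, and would struggle to abolish it even at the chamber mouths. Fresh compound, buffer and PTFE likewise make hydrolysis and tubing losses poor explanations.

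When ten thousand times more signal changes nothing, I suspect the cells are short of something else. The first candidate is active LasR. A correct sequence doesn't guarantee that Plac makes enough in your isolate to outnumber anti-activators such as QslA and QteE, and unstable GFP would hide a weak output. Results differ between labs, though, on whether Plac-lasR supplies enough active LasR in P. aeruginosa. The lasB promoter also tends to respond poorly during fast growth and draws on Rhl signalling, which may lag in the mutant under perfusion. I favour a fault in the gauge, though I am much less sure which one.

Leave the chip unchanged and run the same dose series on the gauge in glass tubes, using the same medium at 30 °C and following fluorescence per unit density into stationary phase, ideally before spending three chips. If it stays dark or lights only at high density, it cannot report delivery as built, and I would rebuild it with stronger lasR expression and a more direct target such as the rsaL promoter. Only a prompt response in exponential cells would give you grounds to suspect the chip.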